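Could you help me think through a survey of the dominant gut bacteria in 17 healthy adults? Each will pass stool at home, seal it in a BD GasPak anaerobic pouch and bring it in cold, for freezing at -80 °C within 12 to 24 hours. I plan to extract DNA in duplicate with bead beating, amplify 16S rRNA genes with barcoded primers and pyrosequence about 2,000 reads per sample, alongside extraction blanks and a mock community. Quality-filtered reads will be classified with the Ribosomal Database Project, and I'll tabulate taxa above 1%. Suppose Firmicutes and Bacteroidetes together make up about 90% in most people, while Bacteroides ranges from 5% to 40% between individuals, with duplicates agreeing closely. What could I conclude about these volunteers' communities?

A 16S survey relies on having plenty of bacterial DNA, releasing it from different cell types, and keeping the community stable until extraction. Stool suits the first requirement very well. At roughly a hundred billion bacteria per gram, it overwhelms reagent contamination, and your blanks will confirm that.

Lysis and amplification deserve a thought, since stool mixes easily broken Gram-negative cells with tough Gram-positive ones, and close duplicates would share any bias. Bead beating addresses the main difficulty, and the mock community will reveal large distortions. Some primer and gene copy number bias will remain, and certain primers undercount Bifidobacterium, so check yours. These effects can shift the percentages, but a common protocol is unlikely to manufacture an eightfold Bacteroides range between people.

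The delay before freezing could matter if some organisms grew substantially in transit. However, 12 to 24 hours cold and sealed allows little growth, and DNA detection doesn't require the anaerobes to survive. I would expect modest shifts, far smaller than the spread you describe.

Your depth also fits the question. With 2,000 reads, a taxon at 5% gives about 100 reads and one at 40% about 800, with rough 95% sampling margins of one and two percentage points. Only taxa near the 1% cutoff, at about 20 reads, will be borderline.

You could reasonably conclude that these volunteers' faecal communities are mostly dominated by Firmicutes and Bacteroidetes, while the share of Bacteroides differs substantially between individuals. That is a well-supported and biologically ordinary result for healthy adults. Report it as relative abundance of 16S reads at the time of sampling, since it doesn't measure absolute numbers, rare taxa or stability over time. The plan is sound for that purpose as it stands.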